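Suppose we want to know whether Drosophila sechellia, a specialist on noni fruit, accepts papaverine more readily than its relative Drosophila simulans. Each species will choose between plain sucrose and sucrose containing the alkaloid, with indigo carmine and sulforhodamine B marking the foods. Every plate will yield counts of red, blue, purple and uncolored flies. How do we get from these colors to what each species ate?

Most people would run both dye assignments and average them. That cancels dye preference provided both labels stay visible, but papaverine food reduces the visibility of indigo carmine over time.

Let S flies eat only plain sucrose, P eat only papaverine food and M eat both. With F = S + P + M feeders, the true preference is (P − S)/F.

Now put papaverine in blue, and let blue vanish in a fraction f of the flies that ate it. Then fP flies look unfed and fM look purely red. The measured preference becomes

(P − S − fP − fM)/(F − fP).

This shifts the index toward avoidance, while the feeder count falls by fP. Averaging with unaffected plates merely halves the shift. Nor can we undo it, because f is unknown and mixed feeders are hidden among the red flies. Such plates must be left out or repeated.

The error requires papaverine and indigo carmine to share a food, so separate them. For both species, every test plate should have 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in the plain food, with positions alternating. Preference is then (red − blue)/(red + blue + purple), which is negative for avoidance. Participation is colored flies over all flies and must reach 50% per plate.

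Giving up the swap leaves dye preference in the result, so measure it for each species with red against blue sucrose.

We have also assumed that the remaining labels are detectable, and the fading itself is known only qualitatively. Compare each dye with and without the highest dose, both fresh and after the whole storage and feeding time. Then feed each dyed food alone and dissect, using the fly-free colors to help distinguish fading from low intake. For other compounds, retain the swap if both dyes pass.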